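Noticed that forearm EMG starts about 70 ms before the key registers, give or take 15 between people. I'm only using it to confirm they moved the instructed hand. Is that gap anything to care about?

No, that gap is normal. Muscle activity has to build force and move the key through its travel, and the keyboard then adds its own small delay. Around 70 ms, with 15 ms of variation between people, is about what you'd expect.

For confirming the hand, just make sure your window catches the start of the burst, say from 200 ms before the keypress to 100 ms after, and compare each arm with its own earlier resting baseline. The gap would only matter if you later treated the keypress as the moment movement began, in which case use EMG onset instead.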